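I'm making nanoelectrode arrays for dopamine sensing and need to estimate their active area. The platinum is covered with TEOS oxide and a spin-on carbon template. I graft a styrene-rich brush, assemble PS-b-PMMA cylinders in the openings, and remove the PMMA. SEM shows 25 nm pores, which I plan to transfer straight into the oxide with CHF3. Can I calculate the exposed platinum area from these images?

Most people would multiply pore count by pore area, but those pores may never reach the platinum. Your brush can leave TEOS PMMA-wetting while turning the carbon PS-wetting. The floor then takes its own PMMA coating, whose attached PS forms a plug tens of nanometers thick under each pore.

Check blanket samples of carbon and oxide, brushed and bare, by annealing lamellar PS-b-PMMA on them at 1.25 periods thick. With PS uppermost, islands signal PS wetting and holes signal PMMA wetting. Bare oxide supplies a PMMA-wetting reference in case a hot anneal blurs that rule.

Above all, section a developed array for TEM, since the thickness cannot be borrowed from another process. Before CHF3, run directional oxygen plasma for the residue thickness divided by the in-hole rate, plus overetch, making sure enough mask survives.

After transfer, strip the mask and confirm that the oxide holes go through. Then calculate the area as Nπd²/4, using the number of open holes N and their bottom diameter d.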